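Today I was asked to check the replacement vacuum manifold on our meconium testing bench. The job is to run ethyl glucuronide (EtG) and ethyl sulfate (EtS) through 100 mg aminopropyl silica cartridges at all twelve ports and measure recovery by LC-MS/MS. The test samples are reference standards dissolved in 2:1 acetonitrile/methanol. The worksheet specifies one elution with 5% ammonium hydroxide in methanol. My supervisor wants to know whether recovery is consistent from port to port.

Rejecting this worksheet on sight would be a mistake, and would add handling steps that blur the comparison between ports. I distrust methanolic ammonia when a cartridge holds meconium extract, because it releases matrix interferences with the analytes. That is when I would collect EtS with ammonia in acetonitrile, wash with 1% formic acid in methanol, and collect EtG at 3%.

These samples are standards in solvent, so there are no meconium interferences to separate. Ammonia in methanol should recover nearly all of both compounds, and I will use it as written.

I will condition each cartridge with 1 mL methanol and 1 mL of 1% aqueous formic acid, load equal aliquots, wash with 1 mL methanol and dry for 3 minutes. Then I will elute with fresh 5% ammonium hydroxide in methanol, evaporate under nitrogen at 50 °C and reconstitute in 100 µL of 0.1% aqueous formic acid.

Recovery is 100 times the processed response divided by that of an equivalent unprocessed standard. I will compare ports, repeat any outlier with a new cartridge, and report the outcome as a manifold check.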